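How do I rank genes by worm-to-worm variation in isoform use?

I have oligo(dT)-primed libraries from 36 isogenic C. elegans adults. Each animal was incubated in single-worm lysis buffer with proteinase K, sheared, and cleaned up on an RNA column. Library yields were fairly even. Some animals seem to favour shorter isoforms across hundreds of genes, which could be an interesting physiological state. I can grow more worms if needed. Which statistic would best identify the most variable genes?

Before ranking anything, check whether those short isoforms are fragments. Incubation in that lysis buffer can substantially degrade RNA while leaving yield unchanged, even with shearing and a column afterwards. Oligo(dT) then captures only the piece attached to the poly(A) tail, so uneven damage can resemble individual isoform preferences.

Plot gene-body coverage for each worm and examine its cDNA sizes. If the unusual animals have shorter cDNA and stronger 3′ bias, including in genes with one isoform, suspect degradation. No statistic will restore the missing ends, so collect new animals and break them mechanically, with no predigestion at all.

1. Pilot the following settings on triplicate pools of roughly 30 worms. Check fluorometric yield and capillary traces, looking for crisp ribosomal peaks and an RNA Quality Number of 8 or better.
2. Give each mill-safe tube one RNase-free 5 mm steel bead and 350 µL RLT containing 1% beta-mercaptoethanol.
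3. Add the washed sample with as little liquid as possible, and verify that it went in.
4. Run the TissueLyser straight away, unheated, at 20–30 Hz for 2 minutes. Turn the rack around and run it again.
5. Centrifuge at top speed for 3 minutes. Store the supernatant at −80°C, or mix it with one volume of 70% ethanol for RNeasy purification and elute in the minimum allowed volume.
6. Address leftover carcasses or low recovery with longer milling or smaller beads. Address poor integrity with faster handling and less warming.
7. Process individuals alongside a control pool, and warn the facility that single-worm RNA is too scarce for reliable routine checks.

Expect similar recovery with much better integrity. That expectation rests on limited evidence from pools, so check cDNA length and coverage again for every individual. Then rank genes by variation in isoform proportions beyond counting noise, for example with a Dirichlet-multinomial model.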